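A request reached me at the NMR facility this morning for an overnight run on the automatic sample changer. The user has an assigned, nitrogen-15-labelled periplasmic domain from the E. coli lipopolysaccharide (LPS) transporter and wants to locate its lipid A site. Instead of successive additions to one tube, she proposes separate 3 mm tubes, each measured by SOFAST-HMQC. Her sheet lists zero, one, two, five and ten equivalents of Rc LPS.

The changer and the fast pulse sequence are fine, but the ligand worries me. Rc is rough LPS, and its solubility is poor enough that all five tubes might contain essentially unbound protein. Detergent would not necessarily fix that. I will ask for smooth LPS, stripped of protein, nucleic acid and capsular material. It offers the same lipid A, with a water-loving O-antigen to help disperse it.

Its chains vary in length, so I will replace equivalents with 0, 0.1, 0.25, 0.5 and 0.8 mg/mL. Every tube gets the same protein concentration and detergent-free buffer, namely 50 mM phosphate, pH 8, and 150 mM NaCl, at 25 °C. If the domain turns out to be oligomeric, we should discuss deuteration, TROSY and methyl labelling.

I should not mix everything in advance. Certain proteins lose a domain's worth of peaks by 0.2–0.5 mg/mL, probably from sticking to slow-moving micelles. I will run the low doses this afternoon and divide each intensity by that in the blank before preparing the next tube. General fading would show only that the domain binds. Stable ratios mean I can queue 0.8 mg/mL, saving protein for a tube near 2 mg/mL in case the shifts are faint.

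My script will calculate √(ΔδH² + (0.14ΔδN)²), pick out values beyond twice the standard deviation, and report lost peaks on their own. A cutoff near 0.02 ppm would not surprise me. I must warn her to expect neither a plateau nor a Kd.

Then I will see whether the hits are neighbours on the structure, including across subunits. If she can supply carbon-13 LPS, adding unlabelled protein gives another check, because a new upfield acyl methyl resonance with undisturbed O-antigen resonances would point to lipid A.

I can offer her a region at best. The precedent is narrow and does not cover commercial serotypes, which makes those afternoon checks worthwhile.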